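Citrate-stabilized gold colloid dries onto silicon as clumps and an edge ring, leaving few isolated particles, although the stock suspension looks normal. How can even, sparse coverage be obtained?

Let the particles adsorb onto a positively charged surface, then rinse off the rest before anything dries. Citrate gold and native oxide are both negative, so the particles stay suspended until evaporation sweeps them into rings and clumps.

1. Clean the silicon with acetone and isopropanol, then oxygen plasma for 2 minutes or UV-ozone for 15.
2. Cover it with 0.01% poly-L-lysine for 5 to 10 minutes. Rinse thoroughly, since loose polymer aggregates gold, and blow dry.
3. Cover the chip with colloid for 10 minutes in a closed, humid dish.
4. Rinse with deionized water while it is still wet, then dry with nitrogen.

Try neat, 1:10 and 1:100 colloid, diluted in deionized water, and compare centers and edges by SEM or dark-field microscopy. Sparse coverage scales roughly with concentration and the square root of time. If clumps persist, rinse the polymer off longer and check the colloid for a broadened or red-shifted absorption peak.

For a thinner adhesion layer, use 1% APTES in ethanol for 20 minutes, rinse, and bake at 110 °C for 10 minutes. If the gold must touch bare silicon, as in catalytic etching, try spin coating onto a freshly cleaned chip at 2,000 to 3,000 rpm, which leaves only native oxide for the etchant to remove.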